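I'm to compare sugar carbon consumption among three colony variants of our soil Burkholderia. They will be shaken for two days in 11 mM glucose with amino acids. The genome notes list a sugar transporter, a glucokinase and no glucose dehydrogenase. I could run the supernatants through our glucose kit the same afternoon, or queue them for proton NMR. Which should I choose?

With the kit, I'd be translating one overall change into the amount of one process. If anything else moves that number the same way, my estimate swells. I remember this from sodium channel recordings, where the biggest current during a voltage step can be mistaken for a brief resurgent current. A separate slow current, probably from channels reopening, contributes as well.

My overall change is the fall in glucose, and my second contributor would be oxidation to gluconate. The kit would score that as consumption although every carbon remains in the medium. Variants that oxidize more would look like bigger eaters.

The genome notes don't rescue the kit. Burkholderia with no assigned glucose dehydrogenase can stockpile anywhere from about a third to nearly all of its glucose as gluconate, depending on the variant, before using it. I'll take the NMR, with an internal standard, and include uninoculated medium and extra samples around glucose depletion. For each sample I'll total glucose, gluconate and any 2-ketogluconate, then report six times the decrease in that total.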